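Dear student,

A settling assay is meant to reveal whether a protein makes bacteria cling together. You leave a tube standing and watch it clear. Unfortunately, clearing also takes collisions and clumps big enough to sink, so proteins that hold only tightly packed cells together score as useless. Every hidden prerequisite in an assay is another way to lose a true positive. Now to your proposal.

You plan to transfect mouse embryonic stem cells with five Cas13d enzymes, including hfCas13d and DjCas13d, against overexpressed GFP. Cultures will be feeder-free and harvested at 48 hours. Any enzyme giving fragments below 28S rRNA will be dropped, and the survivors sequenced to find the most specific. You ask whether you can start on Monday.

Your gel is the standing tube. Its prerequisite is that indiscriminate cutting includes rRNA, an appetite that orthologs may not share. In 293FT cells, DjCas13d shows no fragments despite upsetting hundreds of genes, while the gentler hfCas13d sometimes shows them. If stem cells behave similarly, you could discard your best candidate, and sequencing the survivors would never tell you.

Please remove that filter first, since fragmentation is unsafe even as a preliminary veto. Give all five the same backbone with untargeted mCherry. Using four wells per guide, express background-subtracted red signal as a fraction of each enzyme's non-targeting control. Among those with similar GFP knockdown, advance the ones closest to one, and sequence a poor scorer alongside them to test the ranking in your cells.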